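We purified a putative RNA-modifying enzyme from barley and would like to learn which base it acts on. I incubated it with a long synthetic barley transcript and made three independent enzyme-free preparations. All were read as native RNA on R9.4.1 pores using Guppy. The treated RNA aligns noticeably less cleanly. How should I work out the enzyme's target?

These miscalls arise as Guppy interprets current from about five nucleotides at once. Uridine is its weakest call, and can dominate the overall increase even when cytidine was altered.

Work site by site instead. Take mismatches over matches plus mismatches, deduct the same site's enzyme-free average, and sort adequately covered sites. Your likely target is the base commoner in the uppermost 5% than in either the lowermost 5% or the full RNA.

Sparse enzymatic modification may escape this approach, and ribose methylation can fool it, so confirm by nucleoside mass spectrometry.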